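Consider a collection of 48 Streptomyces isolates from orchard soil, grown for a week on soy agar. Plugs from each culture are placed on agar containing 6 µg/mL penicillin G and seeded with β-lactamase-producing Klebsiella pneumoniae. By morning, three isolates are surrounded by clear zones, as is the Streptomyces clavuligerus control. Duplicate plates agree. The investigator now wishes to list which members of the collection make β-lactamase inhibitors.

The 45 blank isolates should not be scored until they have been tested with more penicillin. The customary 6 µg/mL suits strong clavulanic acid producers but can miss weaker activity, probably because partly inhibited enzyme still destroys enough penicillin to protect the lawn. At 60 µg/mL, the same partial inhibition can stop growth. A strong control clears the lawn at either dose and cannot expose this blind spot, while duplicates merely repeat it.

1. Cut plugs from soy agar cultures around days 7–8. Add earlier and later samples where possible, since activity can be transient.

2. Test every isolate on matched plates containing 0, 6 and 60 µg/mL penicillin G. These require 0, 10 and 100 µL of a 60 mg/mL stock per 100 mL of agar.

3. Verify that the lawn is confluent at 60 µg/mL and that sterile plugs leave no zone. If growth thins or the indicator is changed, titrate to the highest dose allowing even growth. Include a weak producer if available.

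4. Compare the plates. Penicillin-dependent zones at both doses mark a candidate inhibitor, and a zone at 60 alone suggests a weaker or scarcer one. Clearing without penicillin indicates an antibiotic, which may conceal an inhibitor. Record wholly blank isolates as "not detected," with medium, age and doses.

5. Confirm that methanol extracts of hits block nitrocefin hydrolysis by cell-free indicator extract, using a solvent control. Ethyl acetate can leave polar inhibitors behind.

6. Identify clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because strains making none can also give zones.

Evidence for the higher dose is narrow, so it is a starting point rather than an optimum. How often the low dose misses producers is unknown, and the matched plates will show what difference the dose makes in a given collection.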